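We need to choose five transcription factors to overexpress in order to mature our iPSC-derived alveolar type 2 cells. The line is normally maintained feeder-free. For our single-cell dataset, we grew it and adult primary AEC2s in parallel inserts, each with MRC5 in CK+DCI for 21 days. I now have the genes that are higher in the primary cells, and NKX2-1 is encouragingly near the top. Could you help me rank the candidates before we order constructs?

Your iPSC-derived cells spent three weeks with MRC5. One week can lower NKX2-1 and SFTPC and produce a KRT17-positive transitional subset, so your candidates may reflect coculture rather than immaturity. Support for this across lines is limited, so check those markers against your maintenance stock. Then repeat the comparison before ordering. Give primary cocultures about 21 days and feeder-free iPSC-derived cells about seven, both in CK+DCI, timed to finish together at similar confluence. Rank the factors that remain lower, remembering that unequal feeders and culture time may still contribute.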